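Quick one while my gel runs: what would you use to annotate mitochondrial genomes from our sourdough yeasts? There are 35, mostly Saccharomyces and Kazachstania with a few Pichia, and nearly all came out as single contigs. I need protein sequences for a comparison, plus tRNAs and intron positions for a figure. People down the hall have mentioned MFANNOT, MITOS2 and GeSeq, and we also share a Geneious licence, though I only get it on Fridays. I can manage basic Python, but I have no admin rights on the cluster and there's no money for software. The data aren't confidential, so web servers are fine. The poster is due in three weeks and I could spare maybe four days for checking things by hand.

I'd use MFANNOT on its free web server, since it handles fungal introns well and also calls tRNAs.

1. Annotate with genetic code 4, because code 3 lets MFANNOT start genes too early at ATA.
2. Run one genome per genus first, then the rest, saving outputs for extracting coding sequences and coordinates with Python.
3. Translate the joined exons yourself, using code 3 for Saccharomyces and Kazachstania. Check each Pichia species with Codetta or alignments, keeping code 4 where CUN encodes leucine instead of threonine.
4. Align each protein with curated references in MAFFT online.
5. Spend your four days on start codons, cox1 and cob exon boundaries, missing genes, and the real +1 frameshifts in some Kazachstania, using Geneious on Fridays.

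Cross-check tRNAs with tRNAscan-SE. GeSeq is a good fallback when you have a close annotated relative, while MITOS2 is better suited to animals. Before submitting, rotate circular contigs to a shared intergenic position so that no gene is split.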